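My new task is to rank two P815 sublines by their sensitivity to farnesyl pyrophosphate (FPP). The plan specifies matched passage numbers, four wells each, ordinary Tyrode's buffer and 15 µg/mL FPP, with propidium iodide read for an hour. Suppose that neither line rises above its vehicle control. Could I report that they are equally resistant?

That would assume that the dose stays available, although I'd be putting it into a liquid that can precipitate it. If enough is lost, sensitive and resistant targets both sit below threshold, and their difference disappears.

Tyrode's provides the calcium that killing requires, but that calcium probably also deprives the cells of some FPP. Ordinary P815 cells need 30–60 µg/mL there. Two flat traces at 15 could therefore conceal a real difference, and I couldn't claim equality.

I'll use saline with delayed calcium, where responses begin around 9–12 µg/mL. Since the curve is steep, I'll compare the lines at 6, 9, 12, 18 and 30 µg/mL. Both will get two calcium-free PBS washes, then FPP in 0.9% NaCl for exactly 10 minutes, and only then CaCl₂ to 2 mM.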